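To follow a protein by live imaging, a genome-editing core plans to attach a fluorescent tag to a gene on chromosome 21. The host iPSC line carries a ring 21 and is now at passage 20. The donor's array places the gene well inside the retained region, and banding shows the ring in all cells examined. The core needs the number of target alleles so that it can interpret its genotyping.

A ring can stay circular while losing genes. It may break and reclose during iPSC growth, so donor data plus banding cannot count today's alleles.

Suppose the normal homologue supplies one target, and a fraction r of cells retains another on the ring. Mean copy number is 1 + r. Against a diploid reference, an array reads L = log2[(1 + r)/2], giving r = 2 × 2^L − 1.

Run a SNP array on the very culture being edited, calibrated against known regions. Assume one target per homologue only if r fits 1 and the chromosome remains heterozygous.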